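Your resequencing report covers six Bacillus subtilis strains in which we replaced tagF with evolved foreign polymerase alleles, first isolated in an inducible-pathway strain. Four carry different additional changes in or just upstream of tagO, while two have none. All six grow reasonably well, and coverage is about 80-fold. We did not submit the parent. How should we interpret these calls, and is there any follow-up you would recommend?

The tagO changes are most likely suppressors selected during or after strain construction. Inherited variants should be shared, and four different changes at one locus are very unlikely by chance.

TagO starts wall teichoic acid synthesis, so my best guess is that they reduce flux, preventing a slow polymerase from trapping undecaprenyl phosphate needed for peptidoglycan. Alleles selected under inducible expression may struggle at native flux. The other two may be better polymerases, or have suppressors we haven't recognised.

I'd follow up in this order:

1. Confirm the calls by Sanger sequencing tagO and its upstream region, including the parent and earliest stocks.
2. Submit the parent so background variants can be subtracted. The existing 80-fold coverage is ample.
3. Examine the other two for changes in tag genes, mnaA and uppS, and for amplifications or insertions that small-variant calling misses. Confirm that native tagF is absent.
4. Restore wild-type tagO in the four, and move each change into the parent. Poorer growth or shape after restoration would confirm suppression. If restoration fails, try an inducible wild-type copy at amyE.
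5. Compare growth rate, cell shape and wall phosphate with the parent.

Meanwhile, work from frozen stocks and prioritise the two without tagO changes. Don't yet describe the other four alleles as sufficient replacements on their own.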